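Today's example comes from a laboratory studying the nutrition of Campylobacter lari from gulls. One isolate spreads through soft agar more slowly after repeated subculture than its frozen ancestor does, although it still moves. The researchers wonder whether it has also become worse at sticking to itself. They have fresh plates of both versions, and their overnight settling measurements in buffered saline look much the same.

What have they learned so far? They know only that the two behave alike in saline. In the related species C. jejuni, cells with a partial flagellar defect can clump normally in saline or ordinary Mueller-Hinton broth, yet fall behind when that broth contains 0.002% Tween-20. The liquid you choose can determine whether you see anything.

I cannot promise that this carries over to C. lari, so we would try all three liquids, with a strain lacking flagella if one is available. For every combination, set up three glass tubes with 5 mL at an OD600 of 1.0. Measure the top milliliter straight away. Put the rack somewhere quiet at room temperature, and measure the top milliliter again after one day and after two. Subtract each reading from the first, divide by the first, and multiply by a hundred.

Give priority to the 24-hour percentage, since stragglers eventually settle too. Then fix your conditions, repeat from fresh plates, and report every liquid you tried. To connect a difference to flagella, count them under the electron microscope.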